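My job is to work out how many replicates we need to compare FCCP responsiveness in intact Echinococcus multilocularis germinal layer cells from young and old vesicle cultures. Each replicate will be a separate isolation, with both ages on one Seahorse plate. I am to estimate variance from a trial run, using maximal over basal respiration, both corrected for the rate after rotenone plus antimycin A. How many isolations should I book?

Counting wells as replicates would be the familiar mistake, but we are counting isolations. Before estimating any variance, though, I notice that my endpoint divides by the difference between an untreated and an inhibited reading. If an inhibitor does little, such a difference is mostly noise, and the ratio swings wildly. I would mistake those swings for biological variation and book far too many isolations, or declare the comparison hopeless.

Intact germinal layer cells can in fact fail to respond to rotenone plus antimycin A, for reasons unknown, while responding to FCCP. Their residual rate is then no measure of non-mitochondrial consumption. Since the evidence is sparse, my trial will include inhibitor and vehicle wells, plus mammalian cells to test the stocks.

If the insensitivity holds, I'll drop the correction. My endpoint will be (after − before)/before for FCCP added after 1.5 µM oligomycin, provided that the earlier reading is well above cell-free wells. I'll base the sample size on how that varies between isolations, booking at least three, and reserve cells from each for TMRE staining to confirm depolarization.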